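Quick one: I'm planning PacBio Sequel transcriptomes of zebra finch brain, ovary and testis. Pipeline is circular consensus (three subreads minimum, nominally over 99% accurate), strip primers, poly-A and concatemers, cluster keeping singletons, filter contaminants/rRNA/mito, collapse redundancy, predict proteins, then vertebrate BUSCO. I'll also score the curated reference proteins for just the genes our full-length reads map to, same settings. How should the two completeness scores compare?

A gene must first be expressed and captured to appear in either set. Restricting the reference to mapped genes therefore removes unsampled genes as a cause of any difference. What remains is whether each captured transcript yields its full protein.

The first loss comes during RNA handling and reverse transcription. A molecule missing its 5′ end can still carry both primers and a poly-A tail, and so be called full-length. It maps to its gene, earning the reference set a complete protein while supplying only a fragment itself. This matters most for long, rare transcripts.

The next loss comes at consensus calling, where residual errors are mostly small insertions and deletions, often in homopolymers. In a 1,500-base coding sequence, 99% accuracy means about 15 errors, and 99.9% still means one or two. Many reads will have far more than three passes and be much better, and clustering repairs well-covered transcripts. Singletons get no such repair, however, and collapsing redundancy does not correct them.

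Mapping tolerates these errors, but translation does not. One frameshift can truncate or split the predicted protein, which BUSCO may then score as fragmented or missing. The effect would be negligible only if nearly every gene had at least one intact, error-free reading frame. That is plausible for abundant genes but unlikely for the many represented by one or two reads. The contaminant and organelle filters should remove few BUSCO genes by comparison.

The PacBio proteins should therefore score clearly lower than the matched reference proteins, with more fragmented and missing BUSCOs, although the size of the gap depends on depth and pass numbers. Correcting the transcripts with short reads or against the genome before protein prediction should recover the frameshift losses. Any remaining gap would point mainly to truncated or incompletely spliced cDNAs.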